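How do you know that something is really off?

Plant biologists can place a gene for making a growth hormone under a chemical switch. Even without the chemical, enough expression may escape to stimulate growth. Using those cells as the untreated reference then conceals the gene's benefit.

Imaging scientists meet a similar difficulty when scanning faint deuterium signals. Unlit room lamps can still emit radio interference, probably from electronics that remain powered, so flipping the wall switch may reveal nothing. In both fields, the supposed blank contains the very thing it was meant to exclude.

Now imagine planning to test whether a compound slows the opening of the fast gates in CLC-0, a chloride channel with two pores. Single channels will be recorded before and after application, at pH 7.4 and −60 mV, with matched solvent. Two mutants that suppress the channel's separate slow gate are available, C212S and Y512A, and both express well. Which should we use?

Either choice asks one amino acid change to provide a blank, and a process that is merely weakened goes on contributing to the data. The mutation stands in for the withheld chemical or the wall switch, and lingering slow closures for the hormone or interference. They make fast opening look sluggish even before treatment. A compound that only prolonged them could be credited with acting on the wrong gate.

Analogy cannot rank the mutants, but their behaviour here is known. Y512A still inactivates about every second, sometimes for less than 200 ms, overlapping the tail of ordinary fast closures. C212S shows essentially no closures beyond 100 ms, so choose it. Inspect the closed-time distribution with the compound present as well. If a slow tail appears, or you must use Y512A, remove all zero-current events longer than five fast closed-time constants. That means about 50 ms without compound, with the cutoff refitted after treatment.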